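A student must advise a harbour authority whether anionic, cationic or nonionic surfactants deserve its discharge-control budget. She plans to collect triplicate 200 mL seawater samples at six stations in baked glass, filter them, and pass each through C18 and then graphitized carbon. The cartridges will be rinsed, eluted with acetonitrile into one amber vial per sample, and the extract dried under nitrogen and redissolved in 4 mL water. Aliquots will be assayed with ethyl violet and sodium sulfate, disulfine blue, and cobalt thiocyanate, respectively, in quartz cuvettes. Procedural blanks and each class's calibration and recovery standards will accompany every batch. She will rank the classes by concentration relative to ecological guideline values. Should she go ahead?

Since the budget follows the ranking, we need to look for anything that distorts one class more than another. Sea salt can disturb dye extraction, but rinsing the cartridges should remove most of it. Acetonitrile may elute charged surfactants poorly from these sorbents, and cationics stick to glass, but her recovery standards should expose both losses. Filtering restricts her to the dissolved fraction, which is defensible provided the guidelines are applied on that basis.

Now let's look inside the amber vial. All three classes end up together, concentrated fiftyfold from 200 mL to 4 mL of water. Ethyl violet detects an anionic surfactant by forming an extractable ion pair with it, and disulfine blue does the same for a cationic one. But anionic and cationic surfactants also pair strongly with each other, competing with the dyes and possibly precipitating or coating the vial. Each assay may therefore report something closer to the unpaired excess than the total.

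Anionics usually outnumber cationics in wastewater-affected water, so we might see a modestly low anionic result and almost no cationic signal. Because cationics often have low guideline values, hiding even a small amount could reverse the ranking. The cobalt thiocyanate assay can also respond to cationics, potentially crediting some of them to the nonionic class.

Would her checks catch this? Blanks contain nothing to pair, and a standard containing one class never meets its opposite partner. All could pass while the harbour samples read wrongly.

She should go ahead only with two changes. First, she should separate the extract into classes by ion exchange, in a solvent such as methanol, before transferring to water and assaying. Second, she should validate that separation with harbour water spiked with all three classes together, including an anionic excess. I'm fairly sure masking is a real risk, although its size depends on the harbour's mixture.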